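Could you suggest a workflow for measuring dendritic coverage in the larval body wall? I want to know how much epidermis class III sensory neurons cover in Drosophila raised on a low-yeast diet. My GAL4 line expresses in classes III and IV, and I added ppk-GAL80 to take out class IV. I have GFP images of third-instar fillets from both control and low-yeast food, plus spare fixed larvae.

Most people would start by outlining all the GFP, but any class IV dendrites still labeled would inflate your coverage. GAL80 can fail across a cell group despite that group expressing ppk. Keep class IV as a candidate on both diets until you have located its somata in counterstained fillets and seen that they lack GFP. If they are labeled, trace their familiar space-filling arbors first, provisionally give the remainder to class III, and leave inseparable branches unassigned. Then confirm the field boundaries with an independent, verified class III driver.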